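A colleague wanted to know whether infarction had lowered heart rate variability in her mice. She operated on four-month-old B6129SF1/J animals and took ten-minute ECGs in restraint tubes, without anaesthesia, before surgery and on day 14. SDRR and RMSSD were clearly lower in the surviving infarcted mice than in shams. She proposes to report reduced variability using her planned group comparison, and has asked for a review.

Her comparison can go ahead. Restrained recordings can mislead in C57BL/6 mice, whose variability starts too low for infarction to reduce it much. Her animals, however, are C57BL/6 × 129 F1 hybrids, which typically have triple or quadruple that baseline and room for a 60–80% fall. The strain suits the recording conditions, and the ordinary interpretation stands. As laboratories have had mixed results, she should check and show her own preoperative values. She should also report deaths as usual, and expect to lose around half of infarcted animals in any repeat.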